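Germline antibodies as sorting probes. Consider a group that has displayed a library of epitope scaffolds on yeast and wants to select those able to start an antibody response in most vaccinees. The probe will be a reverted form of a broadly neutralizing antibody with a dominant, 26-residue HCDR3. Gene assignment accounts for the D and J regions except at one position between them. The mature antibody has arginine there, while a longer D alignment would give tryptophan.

Most people would first refine the alignment, and keep arginine if it stayed inconclusive. Yet even a perfect alignment recovers only one donor's rearrangement. Vaccinees form their own junctions, in which trimming, added nucleotides and the J segment may make a third residue commonest. Arginine may also favor binding, so that the sort enriches scaffolds that typical precursors ignore.

Let unexposed human repertoires decide instead. Write a pattern from the reverted D motif to the J-encoded end of HCDR3, keeping the spacing and placing a wildcard at the disputed site. Leave the V-D junction free. Search deep data from several donors, starting with 26-residue loops and widening the range if matches are few. Count each clonotype once per donor, and divide each amino acid's count by all matches. Build the probe with the most frequent residue, even if it binds less well.

The choice is uncertain if counts are low, nearly tied or overturned by omitting one donor. Evidence for this practice is narrow, so test selected scaffolds against varied natural junctions too.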